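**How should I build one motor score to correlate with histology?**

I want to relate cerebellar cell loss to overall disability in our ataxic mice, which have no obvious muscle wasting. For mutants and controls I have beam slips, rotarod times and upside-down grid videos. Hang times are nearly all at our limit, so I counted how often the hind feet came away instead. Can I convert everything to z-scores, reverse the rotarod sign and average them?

**Best answer**

Counts like yours mostly arise when an agile mouse explores the underside of the grid and hangs for a moment from its forelimbs. A strong but clumsy mouse tends to keep its hind feet hooked on and halt briefly. Both stay up, but the healthy one collects more events. Your average would count those as disability, cancelling real deficits and distorting the relationship with cell loss.

Take that count out of the error total. Have someone unaware of genotype distinguish forelimb-supported releases from clear misgrasps and grip loss immediately preceding a fall. Report releases separately, with higher tentatively meaning better.

For a grid measure that rises with impairment, sum immobile time. Halts often last under three seconds, so pilot a minimum near one second and then lock it. Divide by hang time to get the immobile fraction. Your composite could then be:

Disability = [z(beam slips) − z(rotarod time) + z(immobile fraction)] / 3

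These grid measures have had little validation, and stillness can also reflect tiredness or low exploration. Before combining anything, run Spearman correlations against beam slips separately in mutants and controls. Look for negative values for releases and positive ones for immobility.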